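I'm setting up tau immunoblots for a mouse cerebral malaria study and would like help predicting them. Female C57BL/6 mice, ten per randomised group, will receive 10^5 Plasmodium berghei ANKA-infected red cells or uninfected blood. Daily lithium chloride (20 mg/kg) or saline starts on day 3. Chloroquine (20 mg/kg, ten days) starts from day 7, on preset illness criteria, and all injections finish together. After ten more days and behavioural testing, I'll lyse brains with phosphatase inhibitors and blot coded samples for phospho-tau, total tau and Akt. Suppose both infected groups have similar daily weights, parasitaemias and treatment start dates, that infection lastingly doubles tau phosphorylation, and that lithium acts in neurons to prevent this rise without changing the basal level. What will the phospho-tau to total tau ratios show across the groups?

A lower ratio with lithium could reflect a milder infection if the drug suppressed the parasite or helped chloroquine clear it. To prevent a doubling that way, however, it should noticeably change the course of disease. Your infected groups have similar daily parasitaemias and weights and reach the treatment criteria at similar times, so that explanation has little room here.

Since the rise is lasting, it should still be present ten days after the injections finish. Lithium will have largely cleared by then, but it was on board during the illness, when it prevented the rise. Its lack of effect on basal phosphorylation means that the uninfected groups should match, and dividing by total tau accounts for differences in tau abundance.

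With uninfected saline mice set to 1, expect about 1 in uninfected lithium mice, about 2 in infected saline mice, and about 1 in infected lithium mice. Allowing for animal-to-animal scatter, only the infected saline group will be elevated, giving an infection-by-lithium interaction in a two-way analysis.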